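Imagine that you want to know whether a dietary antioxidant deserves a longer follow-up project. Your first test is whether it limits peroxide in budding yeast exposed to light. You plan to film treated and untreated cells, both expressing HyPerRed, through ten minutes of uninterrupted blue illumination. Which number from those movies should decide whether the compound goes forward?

You might choose final brightness over initial brightness. But in these yeast the signal holds for a couple of minutes and then sinks while peroxide climbs, most likely because bleaching wins out. Even your untreated cells would look protected.

So film separate cells carrying C199S, which ignores peroxide, under the same treatments and illumination. Scale every cell to its own pre-light brightness. Divide each scaled sensor value by the scaled C199S mean for that treatment, moment and intensity. As long as both probes fade proportionally alike, this tracks relative peroxide. Judge the compound by whether it reduces that ratio's rise.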